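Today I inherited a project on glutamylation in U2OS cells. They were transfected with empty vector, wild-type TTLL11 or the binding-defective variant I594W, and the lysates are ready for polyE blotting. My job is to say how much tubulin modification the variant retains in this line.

I need a β-tubulin antibody before I draw any boxes. In HEK293T cells, TTLL11 also glutamylates an unidentified protein between α and β, even when microtubule binding is impaired. Measuring the whole region, or whatever sits directly beneath α, could therefore flatter I594W. That evidence is qualitative, and U2OS may differ, so I will resolve the tubulins, stain for each on the polyE membrane and look for signal between them. Any such band gets reported separately. I will compare only verified β signal, normalised to total tubulin and corrected for empty vector, at similar enzyme expression.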